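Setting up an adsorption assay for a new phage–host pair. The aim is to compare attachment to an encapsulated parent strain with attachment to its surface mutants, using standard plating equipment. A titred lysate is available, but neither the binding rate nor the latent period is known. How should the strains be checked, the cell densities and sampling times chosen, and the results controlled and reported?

Run a pilot on the parent, then compare strains before any progeny appear.

- Confirm genotypes, check capsule with India ink, and spot titrate phage on each strain. Calibrate OD against viable counts, since capsule affects it.
- Start with 10⁸ log-phase cells/mL and 10⁵ PFU/mL, sampling at 0, 2, 5, 10, 15 and 20 minutes, plus 60 for resistant mutants. Rebounding counts indicate progeny release. Adjust density to give roughly 90% binding well before then.
- Dilute samples immediately 100-fold into cold buffer, filter and titre on the parent. Encapsulated cells pellet poorly, so filtration helps, but check phage recovery.
- Include cell-free medium and, ideally, complemented mutants. Capsule mutants may retain large polysaccharide that binds phage slowly. This varies between strains, so compare two different ones by adsorption and alcian blue gel before calling binding capsule-independent.
- Report percentage free phage from three independent cultures, with variation, medium and temperature. The rate constant (mL/min) is the negative slope of ln(free fraction) against time, divided by cells/mL.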